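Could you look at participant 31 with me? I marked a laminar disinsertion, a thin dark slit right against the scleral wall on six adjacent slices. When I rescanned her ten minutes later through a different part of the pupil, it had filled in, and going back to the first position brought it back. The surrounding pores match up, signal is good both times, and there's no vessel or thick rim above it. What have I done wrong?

Probably nothing in the scanning, but I'd withdraw the disinsertion label. I'd suspect a birefringence artefact first. Scleral collagen changes the light's polarisation, and conventional OCT detects only the component matching its reference beam, so intact tissue can look dark. Changing the entry point changes the beam angle and so the polarisation. All six slices shared that angle, so they aren't independent confirmation.

The next possibility is directional reflection, since aligned collagen at the insertion can look dark when it sends light away from the detector. Less likely, the scleral lip or border tissue is shadowing the insertion at one angle.

If you can get polarisation-diversity OCT, take a dense volume at the first position. Find the slit in the conventional-style image, |E1 + E2|², where E1 and E2 are the two channels' complex signals. If the same slice fills in on |E1|² + |E2|², it's birefringence.

Otherwise, rescan her dilated, through the pupil centre and about 1.5 to 2 mm either side in both axes, then register the volumes on the pores. A shadow should extend deeper and shift relative to the pores. If you can adjust polarisation, do that at a fixed entry point, as any filling in then implicates birefringence. Check neighbouring slices too, so a small real gap isn't lost to misregistration.

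If tissue bridges the slit in a well-registered view, record it as a probable artefact, or as indeterminate if you can't tell. Recheck similar slits in your other participants. Most will probably be real, but persistence at two entry positions isn't proof, so report them as suspected defects with birefringence artefact not excluded.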